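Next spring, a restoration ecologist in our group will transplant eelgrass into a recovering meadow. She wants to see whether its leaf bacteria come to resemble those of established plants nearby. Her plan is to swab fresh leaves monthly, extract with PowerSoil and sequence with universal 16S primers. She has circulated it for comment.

The schedule is fine, but the swabs need testing, since her primers will pick up leaf chloroplasts. On frozen Palmaria stenogona and Saccharina japonica, swabbing and homogenizing both sacrifice more of the reads to the host than washing. Yet washing recovers less DNA and offers no evident chloroplast improvement over homogenizing in Ulva lactuca. A fresh seagrass could go either way.

Before transplanting, she should prepare swabs and washes in triplicate. For washes, give 1.5–5 g of leaf two hours at 180 rpm and 25 °C in phosphate-buffered saline containing 1% BFR Peroxyvir biofilm remover. Drop the debris at 300 × g for 15 minutes, then spin the liquid at 10,000 × g for 10 minutes at 4 °C and keep the pellet.

I would extract both sets and a blank with GeneJET Genomic, which is generally more reproducible than PowerSoil on those frozen seaweeds. Confirm amplification at full, one-tenth and one-hundredth strength before sequencing. If washes deliver a lower host fraction and sufficient bacterial reads, she should use them from the baseline visit onward.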